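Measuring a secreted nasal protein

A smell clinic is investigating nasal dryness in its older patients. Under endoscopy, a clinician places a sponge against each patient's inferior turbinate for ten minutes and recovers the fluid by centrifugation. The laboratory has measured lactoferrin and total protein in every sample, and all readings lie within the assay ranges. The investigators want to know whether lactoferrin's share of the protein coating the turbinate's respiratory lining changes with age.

The sponge samples suit this question. Collection becomes a concern when the target comes from olfactory mucosa, because even a sponge in the olfactory cleft probably absorbs mostly respiratory mucus. A small head-down lavage is then the better default. Here, however, respiratory mucus is the intended material, and the sponge rests directly on the surface of interest.

Proceed with the usual analysis. Divide lactoferrin in µg/mL by total protein in mg/mL to obtain ng per µg of protein. Plot this ratio against age, and report the fitted trend with its confidence interval.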